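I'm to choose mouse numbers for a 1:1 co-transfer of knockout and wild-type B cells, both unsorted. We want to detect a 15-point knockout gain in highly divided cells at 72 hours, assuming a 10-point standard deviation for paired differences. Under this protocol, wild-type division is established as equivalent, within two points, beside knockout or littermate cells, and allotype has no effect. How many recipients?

Sorting stress might add scatter, but these cells never see a sorter.

My baseline does live alongside the thing I'm testing, and a baseline that responds distorts every comparison. Enzymologists meet this when a drug's half-maximal dose looks normal although the maximum defining it has collapsed. In co-transfers, a strong competitor can slow its wild-type neighbours, making their loss look like its gain.

That requires the neighbours to change, which is tested by comparing them with their counterparts in wild-type:wild-type mixes. For this knockout and protocol, any shift is already bounded at two points, too little to explain fifteen.

So I'll use ordinary within-mouse differences. Six recipients give roughly 80% power in a two-sided paired test at the 5% level.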